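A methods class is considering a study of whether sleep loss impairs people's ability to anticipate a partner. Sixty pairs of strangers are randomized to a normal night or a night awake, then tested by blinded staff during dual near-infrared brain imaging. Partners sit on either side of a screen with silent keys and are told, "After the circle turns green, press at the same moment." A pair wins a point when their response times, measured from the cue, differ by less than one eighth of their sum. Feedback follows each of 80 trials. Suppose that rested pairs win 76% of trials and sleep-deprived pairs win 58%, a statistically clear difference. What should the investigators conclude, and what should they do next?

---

I see little reason to doubt the difference itself, given randomization and blinded staff. The screen and silent keys also make it unlikely that partners simply see or hear each other press. But what does a pair have to do to earn a point?

The circle turns green, each person responds, and two times enter the rule. Their difference must be under an eighth of their sum, which means a quarter of their average. At around 300 milliseconds, that allows 75 milliseconds. Two people who ignore each other and just react to the same cue will often manage that, though labs have reported mixed results on how well this works.

How often? If they have similar typical speeds and each varies independently by about 15%, their difference has a spread of about 21%, and falls within the window on roughly 76% of trials. If individual variability rises to 22%, the spread becomes 31%, and they win about 58%. Those are illustrative inputs, but plausible ones, and they reproduce both scores with no anticipation at all.

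Uniform slowing wouldn't do it, because the window scales with response time. Sleep loss, however, is well known to make responses erratic and cause lapses, so this alternative stands. Feedback could let partners settle on a shared tempo, but the raw score doesn't show that they did. Nor would synchronized brain signals settle it, since both brains receive the same cue and drive nearly simultaneous movements.

I need the score expected without a partner to adapt to, and the existing data can supply it. Pairing each person with members of other pairs in the same sleep group, at matching trial numbers, keeps their variability, lapses and practice while removing mutual adjustment.

I'm confident that the investigators can so far claim only that sleep loss lowers the win rate, and I suspect unsteady responding explains much of it. They should rescore those artificial pairs and test whether the advantage of real over artificial partners shrinks after sleep loss. Only if it does have they evidence of impaired coordination with a partner.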